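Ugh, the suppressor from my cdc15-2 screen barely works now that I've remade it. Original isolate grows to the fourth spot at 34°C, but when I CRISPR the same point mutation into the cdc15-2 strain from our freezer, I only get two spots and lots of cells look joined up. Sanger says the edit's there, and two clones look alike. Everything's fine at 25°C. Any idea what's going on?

My best bet is that your mutation is a real but partial suppressor, and the original isolate has something else helping it. The joined cells may be getting out of mitosis but failing at cytokinesis or separation, which also depend on Cdc15. With two clones agreeing, a CRISPR accident is unlikely.

- Most likely, the original picked up a second mutation or an extra chromosome during selection. Sequence it alongside its parent, check coverage for duplications, and add any candidate to your remake.
- The freezer strain may differ from the screen parent. SSD1 affects many temperature-sensitive phenotypes, while BUD4 and AMN1 affect septins and separation, respectively. If the stocks have different histories, remake the edit in the actual parent. If they're W303, check whether the freezer stock had its bud4 frameshift repaired for septin imaging, since full-length Bud4 can keep suppressed cells from finishing division when mitotic exit signaling is weak. That may not apply to your suppressor, so if the alleles differ, swap them to test it.
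- If unedited cdc15-2 also gives about two spots, your mutation may be a passenger, and you'll need to map the real suppressor.

First, spot the original, both remakes, the freezer strain and the screen parent together at 25, 32, 34 and 37°C. Use log-phase cultures at matched OD, with all strains on each plate, since half a degree can matter.

Meanwhile, shift liquid cultures to 34°C for three to four hours, fix, sonicate briefly and stain with DAPI. Large-budded cells with two separated nuclei suggest a persisting telophase arrest, whereas rebudded chains suggest exit without division. Treat some with Zymolyase in sorbitol buffer. Chains that fall apart have a separation defect, and those that stay joined probably failed cytokinesis.

The most informative cross is the original to your remake, switching mating type if needed. Dissect about 20 tetrads at 25°C and spot at 34°C. Every spore carries cdc15-2 and your mutation, so 2:2 strong to weak growth indicates one modifier or a disome, while a spread suggests several. If sequencing gave no obvious candidate, sequence pools of strong and weak spores.

Freeze the original now and work from that stock, because extra chromosomes are easily lost on restreaking.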